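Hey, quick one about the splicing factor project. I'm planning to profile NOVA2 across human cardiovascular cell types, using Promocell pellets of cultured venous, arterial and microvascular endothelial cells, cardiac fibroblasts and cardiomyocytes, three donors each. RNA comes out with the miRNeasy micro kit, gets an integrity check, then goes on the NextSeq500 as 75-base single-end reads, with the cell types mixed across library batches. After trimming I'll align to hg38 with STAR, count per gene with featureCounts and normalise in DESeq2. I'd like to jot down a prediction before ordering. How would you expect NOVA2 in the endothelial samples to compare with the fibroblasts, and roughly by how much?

I'd expect NOVA2 to be much higher in all three endothelial types. Although best known in neurons, it's also an endothelial splicing regulator, and fibroblasts express very little.

Could culture create that gap? It would have to switch NOVA2 on in endothelium or off in fibroblasts. But NOVA2 is present in vessel endothelium in tissue too, and these cells keep their lineage identity in culture. Losing flow and growing in different media may shift the level or blur arterial-venous differences, but shouldn't erase a contrast this large.

Write down roughly tenfold or more, perhaps up to a hundredfold, consistently across donors. The exact ratio will be loose because fibroblast counts will be low.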